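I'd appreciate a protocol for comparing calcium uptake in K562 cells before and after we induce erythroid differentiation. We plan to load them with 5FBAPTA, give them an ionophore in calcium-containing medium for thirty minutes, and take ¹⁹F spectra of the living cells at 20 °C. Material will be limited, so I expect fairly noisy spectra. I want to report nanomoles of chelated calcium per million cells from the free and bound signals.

A 5FBAPTA spectrum can contain calcium-dependent signal outside the two peaks you intend to measure. When calcium enters human red cells, a broad third peak develops near 7.3 ppm. It is seen at 37 °C, is not seen at 20 °C, and is clearest after lysis. Ignoring it in a warm lysate costs about a third of the calcium-dependent signal. Your cells may not share this behavior, but cool, noisy spectra would not tell you.

Start with one washed, partly calcium-loaded lysate from each differentiation state. Record each at 20 and 37 °C against an intensity reference, collecting enough scans for similarly high signal-to-noise. Look for a broad peak that lifts the bound fraction on warming, then add a little calcium and see whether it grows. Unless this shows that two peaks suffice, proceed as follows.

1. At the end of uptake, count the cells and wash them in calcium-free saline. This reduces interference near 5.5 ppm from calcium-bound chelator outside them.
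2. Lyse them by freezing and thawing. In red cells, this gives about twice the signal-to-noise.
3. Bring the lysate to 37 °C and record with full relaxation between scans.
4. Inspect the baseline correction so that it does not subtract a broad peak.
5. Integrate free chelator at 0 ppm (F), the ordinary complex near 5.9 ppm (B), and the broad signal near 7.3 ppm (P).
6. Spike the lysate with a known amount of 5FBAPTA potassium salt to determine total chelator.
7. Multiply that total by (B + P)/(F + B + P), and divide by the cell count.

Assigning P to the bound pool gives a usable estimate, but fuller signal coverage need not mean a better match to actual calcium content. Nor should you scale up intact-cell results using the red cell lysate share, which may not carry over. Spend your first cells on the temperature comparison, then use one procedure for both states and their matched controls.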